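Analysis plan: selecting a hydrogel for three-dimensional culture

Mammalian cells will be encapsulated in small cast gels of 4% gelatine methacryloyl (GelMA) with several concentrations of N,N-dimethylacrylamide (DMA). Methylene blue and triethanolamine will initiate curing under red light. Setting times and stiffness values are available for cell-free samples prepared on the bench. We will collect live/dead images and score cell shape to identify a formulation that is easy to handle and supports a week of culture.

The natural first choice is to cure quickly at room temperature, rinse in warm medium and stain straight away. However, a gel can set with most of its DMA still unreacted. That monomer is far more damaging to warm cells, and losses can reach half or more despite fast handling. We will therefore keep cells at about 4 °C from curing until the monomer has been washed out.

1. DMA will be capped at about 2%. The lamp, moulds and wash medium will be brought to 4 °C beforehand.
2. GelMA will be dissolved warm, then cooled to the limit of pipetting, established without cells. Cells will be harvested for each batch, added last and cast promptly, since hours of waiting harm them even on ice.
3. The chilling interval will be identical across batches, because cooling before curing makes some GelMA gels stiffer.
4. Curing at 4 °C will begin with ten minutes of 625 nm light at about 44 mW/cm². If a cell-free gel melts within an hour at 37 °C, exposure will be increased, as cold setting can disguise poor crosslinking.
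5. Gels will be washed twice for ten minutes at 4 °C, in about 3 mL per 50 µL gel, allowing longer for thick samples. They will enter the incubator only after a further medium change.
6. Stiffness will be measured afresh for cold-cured gels and room-temperature controls.

Viability will be calculated as live cells over all counted cells on days 0, 1 and 7, with independent batches as replicates. Selection will favour day-seven survival and spreading at an acceptable stiffness. Day-zero staining misses delayed death, while a moderate day-one decline may reverse.

Support for cold protection comes from one cell line and chemistry, and cold washing has not been assessed separately. We will verify the benefit against our controls and check cold tolerance in DMA-free medium.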